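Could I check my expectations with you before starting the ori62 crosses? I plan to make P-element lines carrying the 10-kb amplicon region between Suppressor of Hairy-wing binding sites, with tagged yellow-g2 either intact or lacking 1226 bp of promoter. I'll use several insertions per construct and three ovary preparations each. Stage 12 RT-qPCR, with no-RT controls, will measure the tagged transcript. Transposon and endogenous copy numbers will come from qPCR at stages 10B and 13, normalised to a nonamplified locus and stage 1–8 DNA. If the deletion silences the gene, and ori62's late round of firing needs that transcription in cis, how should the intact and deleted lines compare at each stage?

Relative copy-number qPCR works most simply on a uniform cell population with a stable reference locus and a unique target. Egg chambers meet those conditions only partly. Amplification occurs in follicle cells, while polyploid nurse cells contribute unamplified DNA at stage 10B and are degenerating by stage 13. Whole-chamber values can therefore be diluted early and drift upward without new firing. This affects both constructs equally, however, so it cannot create a difference between them at the same stage. The endogenous locus also provides a benchmark in each preparation, provided its primers recognise sequence absent from the transposon and the transposon primers are construct-specific.

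Insulated transgenes also rely on the flanking sites blocking position effects without overriding the elements inside. Bound Suppressor of Hairy-wing could conceivably alter transcription or firing, but to spoil this comparison it would have to abolish the late round, silence the intact gene, or substitute for the need for transcription. Its main action is to block influences across the binding sites, whereas the gene and origin lie together between them. Both constructs have identical flanks, and the intact lines directly show whether expression and late firing survive there. Several insertions cover residual position effects, so this is no reason to change the design.

Under the stated hypothesis, intact and deleted transposons should amplify similarly at stage 10B, because the early round is unaffected. At stage 12, tagged RNA should be clear in intact lines and near the no-RT background in deleted lines. By stage 13, intact transposons should have risen further, roughly doubling if the late round is efficient, while deleted transposons should remain near their stage 10B level and clearly below the intact ones. As an illustration, that would be 2-fold rising to 4-fold, against 2-fold at both stages. The endogenous locus should show its normal late rise in both sets of lines, which is what places the defect in cis.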